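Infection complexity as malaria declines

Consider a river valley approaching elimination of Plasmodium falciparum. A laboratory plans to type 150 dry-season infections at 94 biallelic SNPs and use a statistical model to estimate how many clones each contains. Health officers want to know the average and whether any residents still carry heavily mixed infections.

An upper bound can influence an estimate even when no real infection comes near it. THE REAL McCOIL's categorical method illustrates this. On simulated low-transmission P. falciparum, with maxCOI at 20 and the default starting multiplicity of 15, it estimates most samples correctly but assigns values in the teens to some single-clone samples that have no heterozygous calls. Such errors would mislead the valley's officers on both questions. Matching the bound to the true maximum improves accuracy.

The laboratory should therefore adopt a bound realistic for the valley, place the starting value within it, and publish both. The highest multiplicity from previous independent local work is the first value to try, although an advantage from that source has not been established.

Tightening the bound may only limit an error's size, so the results still need inspection. Count each sample's heterozygous calls and compare the count with its estimate. A sample with none should be close to 1. When it is well above 1, regard it as a likely artifact and leave it off the list of heavily mixed infections.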